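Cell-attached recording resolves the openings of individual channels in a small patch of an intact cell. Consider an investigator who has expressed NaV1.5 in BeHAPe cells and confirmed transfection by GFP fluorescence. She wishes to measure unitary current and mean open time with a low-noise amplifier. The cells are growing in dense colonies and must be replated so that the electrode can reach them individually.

This configuration also depends on a gigaohm seal, which conventional trituration in fresh medium can prevent by making BeHAPe membranes bleb. Prepare conditioned medium beforehand by holding a confluent culture for a week and filtering its medium at 0.22 µm. One day before recording, release the cells with Versene. Wash, suspend and plate them in conditioned medium, dispersing them through 10 µm mesh with minimal pipetting. Replace each dish after about 30 minutes in bath solution. Support is qualitative and comes from whole-cell work, so confirm sealing in a preliminary session.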